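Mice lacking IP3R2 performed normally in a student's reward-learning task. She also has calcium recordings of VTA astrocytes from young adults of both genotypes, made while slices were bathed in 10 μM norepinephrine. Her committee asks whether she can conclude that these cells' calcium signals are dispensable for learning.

Dispensability follows only if the signal was gone. Fluorescence reflects calcium from all release routes, so deleting one leaves a remainder, R = knockout response/wild-type response.

First establish the denominator: nearly all wild-type somata can respond, yet labs disagree without explanation. Then calculate R from maximum (F − F0)/F0 in the first response minute, using pre-drug F0, and compare shapes. Most knockout somata may retain a plateau, with R near one third. Evidence is sparse, so she must measure R herself. With any remainder, normal learning cannot establish dispensability.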